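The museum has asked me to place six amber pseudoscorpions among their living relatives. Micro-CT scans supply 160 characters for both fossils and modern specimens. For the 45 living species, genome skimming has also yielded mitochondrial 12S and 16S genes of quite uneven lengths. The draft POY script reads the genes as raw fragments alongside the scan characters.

A quick run could attach the fossils to a backbone that only seems to have molecular backing. Even at equal costs, POY can realign the living species' bases to accommodate the scan characters. Mitochondrial rRNA from skimming is just as open to this.

I'll therefore fit both genes to structural templates, verify stems through compensatory changes, and read the secure regions as prealigned, counting retained gaps as a fifth state. Only uncertain regions stay unaligned, one per fragment, with variable stem tips joined to their loops. Non-homologous helices must never share a fragment. Each helix gained or lost gets one character, and bases in unmatched novel helices come out. Then I'll search with equal costs and scan characters weighted one, and calculate Bremer support.

There is only slender evidence behind this, and it shows steadiness without proving correctness. I'll compare fixed-site, molecular, scan-only and unconstrained combined trees. If a strong molecular clade dissolves as the implied alignment shifts, I won't trust fossil placements that depend on its loss.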